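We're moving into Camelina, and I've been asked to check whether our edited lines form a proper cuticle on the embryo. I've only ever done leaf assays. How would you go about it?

I'd start with toluidine blue on dissected embryos and use seedlings as supporting evidence. In Arabidopsis, a sound embryo can give a leaky seedling, possibly because rapid expansion strains a weak cuticle.

Tag flowers at opening and collect once embryos fill the seed but are still green. Nick the seed coat, ease the embryo out under buffer, keep it wet, and discard any you've scratched. Match by developmental stage, because Arabidopsis embryos only begin excluding dye around mid torpedo. Camelina's timing may differ, so stain a wild-type age series first.

Immerse embryos in small baskets for one minute in 0.05% toluidine blue with 0.4% Tween 20, rinse five times, and photograph. Those are Arabidopsis conditions, so first try one, two, five and ten minutes, and choose the longest that leaves wild-type cotyledons clean. Score about 30 embryos from each of three plants per line, blind, alongside wild type and null segregants grown with them.

For seedlings, germinate sterilised seed on half-strength MS for three to four days in darkness and stain likewise. Roots will stain regardless. Briefly chloroform-dipped seedlings make a handy positive control. Leakage only in seedlings suggests the barrier fails later.

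If a line stains, Auramine O with confocal imaging or TEM can show gaps, though a leaky cuticle can look continuous. Bulk cutin analysis is less useful because the embryo contributes so little.

Camelina is hexaploid, so check that all three homeologues are edited before trusting a negative result.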